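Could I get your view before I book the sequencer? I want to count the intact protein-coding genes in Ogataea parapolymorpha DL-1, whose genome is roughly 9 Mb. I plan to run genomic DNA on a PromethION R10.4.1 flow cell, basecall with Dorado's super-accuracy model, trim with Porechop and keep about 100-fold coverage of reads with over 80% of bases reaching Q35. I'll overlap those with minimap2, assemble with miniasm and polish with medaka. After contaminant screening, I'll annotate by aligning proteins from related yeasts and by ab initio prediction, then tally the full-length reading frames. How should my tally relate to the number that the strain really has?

The main threat to a count of intact genes is a residual insertion or deletion in the consensus, since one frameshift can make a good gene look broken. Nanopore errors concentrate in long homopolymers, and there are no short reads here to correct them. The size of the effect can be roughly estimated by assuming 5,000 to 5,500 genes averaging 1.4 kb. One indel per 10 kb would disrupt about 13% of them, which would be serious. However, stringently filtered R10.4.1 super-accuracy reads at 100-fold coverage should give something nearer one per 100 kb to one per megabase after polishing. That would affect roughly 7 to 75 genes, and probably fewer, because long homopolymers tend to lie outside coding sequence.

A related concern is that miniasm has no consensus step, so its draft inherits the error rate of individual reads. With noisy reads, going straight to medaka could leave many frameshifts. Here the selected reads should already be about 99% accurate or better, so they will align well to the draft and give medaka ample evidence for correction. A compact, haploid genome also presents few difficulties from repeats and none from heterozygosity. An intervening Racon round might tidy a few positions but is unlikely to change the count materially.

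The tally should therefore be close to the true number, probably a little over 5,000 genes and within a few per cent, with sequencing errors causing only a slight undercount. Annotation decisions about short or intron-containing genes are likely to matter at least as much as base accuracy. The run can be booked as planned, using the medaka model that matches the basecaller. Any apparently broken gene of particular interest can be checked against the aligned reads before it is called a pseudogene.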